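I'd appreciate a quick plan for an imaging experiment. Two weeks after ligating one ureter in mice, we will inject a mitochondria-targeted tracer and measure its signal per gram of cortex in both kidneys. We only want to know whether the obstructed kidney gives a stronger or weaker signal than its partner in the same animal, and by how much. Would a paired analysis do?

A rushed write-up might call the partner kidney normal, although it too is altered after two weeks of obstruction. That matters when estimating change from health, which requires sham-operated animals because comparing sides cancels shared effects. Your question is the difference between sides itself, so neither kidney has to be normal.

Collect and measure both kidneys in the same way. Calculate obstructed minus contralateral for each mouse, and report the mean with its confidence interval as a side-to-side difference. Go ahead with the paired analysis, without adding shams.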